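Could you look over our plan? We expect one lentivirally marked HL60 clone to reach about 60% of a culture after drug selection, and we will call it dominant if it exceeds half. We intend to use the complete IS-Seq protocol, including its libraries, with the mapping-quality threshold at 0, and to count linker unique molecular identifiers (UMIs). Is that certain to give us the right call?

Your expected value sits only ten percentage points above your threshold, and UMI counts can fall short by that much. So the call is not certain, although your approach is right. A 95% BLAT cutoff can almost erase an occasional site, and shear lengths can undercount large clones more severely.

Run a single-copy clone in polyclonal DNA at 100%, 75%, 50%, 10%, 1% and 0%. Use your own clone if possible, since one site passing does not vouch for another. Proceed with IS-Seq, and judge any reading near half against those mixtures.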